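Once cleaved, a fluorescent ATP analog may slip off its enzyme and lose its extra glow. According to my reading, that loss can coincide with the brightening from a change in enzyme shape, and probably accounts for a step seeming absent with certain analogs.

I also read about people who feel a rubber hand as an additional hand of their own. Swap it for the opposite hand and ownership drops, although touch still seems to occur in both places. The mean of the two ratings moves only modestly. In both accounts, a clear change gets buried by whatever is counted along with it.

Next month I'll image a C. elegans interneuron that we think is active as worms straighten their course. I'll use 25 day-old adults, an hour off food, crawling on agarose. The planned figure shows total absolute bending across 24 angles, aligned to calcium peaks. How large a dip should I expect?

I'm predicting one contribution while plotting the whole, which works only if the rest cooperates. Reduced turning corresponds to the fall in ownership. If undulation merely stayed put, like the touch rating, the dip would be proportionally smaller. But undulation tends to strengthen as turning subsides, more like the enzyme's proposed opposing signals. I might see little or no dip even if we're right, and could abandon a correct idea. Signed averages offer no rescue, because left and right turns cancel.

The figure needs two more traces. I'll project each posture onto the first two wild-type eigenworms, or principal components, to reconstruct undulation, and take the full residual as turning. Using forward movement alone, I'll average each one's summed absolute angles around peaks, in windows of one to two seconds. If we're right, turning should fall while undulation rises.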